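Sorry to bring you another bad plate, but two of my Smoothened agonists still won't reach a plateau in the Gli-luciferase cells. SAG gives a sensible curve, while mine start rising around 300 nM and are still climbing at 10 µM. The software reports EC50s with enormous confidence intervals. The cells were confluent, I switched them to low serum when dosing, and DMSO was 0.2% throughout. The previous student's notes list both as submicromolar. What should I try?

My best bet is that your stocks deliver less compound than you think, through degradation or precipitation. SAG's curve suggests the cells are fine.

- Make fresh stocks from powder and check identity and purity by LC-MS.
- Dilute serially in DMSO, add to warm medium just before dosing, and inspect the top wells for crystals.
- Match the student's serum percentage and incubation time, since serum binding can shift potency. Check whether their raw curves actually plateaued.

Run old and fresh stocks beside SAG in half-log steps from 1 nM to 30 µM, solubility permitting, with a viability readout. If fresh material behaves identically, test it against constitutive luciferase, since enzyme stabilization can inflate the signal. Without a plateau, report the response at 10 µM relative to SAG's maximum instead of an EC50.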